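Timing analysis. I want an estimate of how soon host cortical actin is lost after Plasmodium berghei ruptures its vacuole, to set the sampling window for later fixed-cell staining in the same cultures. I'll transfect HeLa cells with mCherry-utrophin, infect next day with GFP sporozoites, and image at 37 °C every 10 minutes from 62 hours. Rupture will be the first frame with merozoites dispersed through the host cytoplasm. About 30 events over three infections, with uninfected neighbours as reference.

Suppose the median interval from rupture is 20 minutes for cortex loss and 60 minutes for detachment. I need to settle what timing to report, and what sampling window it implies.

An infected cell sits at 37 °C with its cortex intact until the vacuole breaks and merozoites spread through the cytoplasm. About two frames later its cortical signal has gone, and about four frames after that it detaches. It is observed in place throughout, and uninfected neighbours receiving the same illumination show whether bleaching or imaging stress could explain the loss.

The host is a HeLa cell, so its timing could differ from a hepatocyte's. That would matter for a claim about the liver, but the purpose here is to schedule staining in these same cultures, which support parasite development through to detachment. Any peculiarity of the line, or of the utrophin reporter, applies equally to the cells being fixed.

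Each event is recorded up to 10 minutes after it happens. Those delays largely cancel between rupture and cortex loss, leaving an uncertainty of about one frame for each interval. This limits the precision of the 20-minute figure but is much smaller than the 40-minute gap between the two medians.

The timing to report is therefore a median of about 20 minutes from visible merozoite dispersal to cortex loss, and about 60 minutes to detachment, with the spread of the roughly 30 events and the 10-minute frame interval stated. The implied window for cells that have lost their cortex but remain attached is about 20 to 60 minutes after rupture, with 30 to 40 minutes the best target. Samples at 0 to 10 and at 20 minutes would capture the transition itself. Because cells rupture at different times, these intervals run from each cell's own rupture. Fix during the period after 62 hours when the movies show most ruptures, and either use tracked positions or select attached cells with dispersed merozoites, washing gently to retain those about to lift.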